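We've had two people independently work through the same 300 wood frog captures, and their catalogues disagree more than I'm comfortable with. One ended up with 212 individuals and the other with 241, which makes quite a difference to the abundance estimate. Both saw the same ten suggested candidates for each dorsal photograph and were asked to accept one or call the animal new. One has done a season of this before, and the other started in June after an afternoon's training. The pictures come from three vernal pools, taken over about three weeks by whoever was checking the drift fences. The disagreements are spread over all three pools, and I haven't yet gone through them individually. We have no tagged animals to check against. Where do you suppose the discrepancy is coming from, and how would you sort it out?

My best bet is missed recaptures in the catalogue of 241, since each miss creates an extra frog. Your observers found 88 and 59 recaptures. A cautious beginner could explain that, but the totals alone can't show who is right.

Line up the decisions by photograph and have a third person judge the disagreements blind, starting with about 20 to see which cause dominates.

- If true matches were rejected, agree on a rule, such as three corresponding marks and no contradictions, and practise on clear examples.
- If disputes involve glare, shadows, mud or darkened skin, grade all photographs and exclude poor ones regardless of match outcome. Check whether they cluster by photographer.
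- If different frogs were merged, require a second confirmation and check sex and body length.

Then build one consensus catalogue, allowing an "uncertain" category, and estimate abundance with those pairs both merged and split. If many remain unresolved, report that range and tag a subset next season.

Both observers will have missed any match outside the ten suggestions, so also search the top 30 or so candidates for a sample of supposedly new frogs.

Next season, try photographing frogs briefly submerged in shallow, clean, shaded water, with a helper gently drawing the hind legs back by the ankles. This reduces gloss and skin shadows and shows the leg bars consistently. Check on repeat photographs that it helps with wood frogs.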